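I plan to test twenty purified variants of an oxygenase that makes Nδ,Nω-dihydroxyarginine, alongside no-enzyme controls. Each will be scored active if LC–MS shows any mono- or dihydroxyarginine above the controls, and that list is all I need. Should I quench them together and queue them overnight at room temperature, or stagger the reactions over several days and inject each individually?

An overnight queue gives unstable products time to turn into something else, which misleads whenever the answer rests on which form is present. Dihydroxyarginine probably reverts to monohydroxyarginine without enzyme, so someone assigning reaction order could mistake its remains for an intermediate. That person would need to age and reanalyze the protein-free sample.

Your score, however, accepts either form. A molecule that goes from two hydroxyls to one still counts, and it still owes its remaining hydroxyl to the enzyme. An inactive variant supplies nothing to revert.

Quench them together and use the overnight queue. Compare both product masses with your controls, and report each variant as active or not detectably active.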